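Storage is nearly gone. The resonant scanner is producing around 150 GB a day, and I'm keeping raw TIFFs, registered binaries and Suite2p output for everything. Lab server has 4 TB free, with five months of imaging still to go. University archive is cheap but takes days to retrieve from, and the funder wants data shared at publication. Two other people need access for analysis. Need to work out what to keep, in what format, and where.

I'll keep one losslessly compressed copy of the raw data in the archive, keep Suite2p output on the server, and stop storing registered binaries. Five months of weekday imaging at 150 GB a day is about 16 TB, and my 4 TB lasts only 27 imaging days, so compression alone won't save me. I'll request 25 TB of archive space now, plus room for the backlog, and confirm that it's replicated.

The binaries can go first, once I've checked registration and confirmed that the raw files are intact. They can be regenerated if I keep ops.npy, which holds the settings and frame shifts, and note the Suite2p version. F, Fneu, spks, stat and iscell stay on the server with the behavior and sync files, probably under 1 GB per session, along with a small binned movie for checking cells. These need a nightly backup, especially iscell, since it holds my manual curation.

For raw data, I'll use chunked HDF5 with gzip and shuffle, expecting roughly 1.5 to 2 times compression, and save the scanner metadata alongside. Before converting everything, I'll check that one session comes back pixel for pixel. If conversion is too slow, compressed bundles of the original TIFFs will do. A nightly script can archive each session and log its location and checksum, with local deletion only after verification and one successful test restore.

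Because retrieval takes days, the latest two weeks of raw data stay on the server, along with a few representative sessions for tuning the pipeline. The other two get read access to the processed data and their own folders for results. If they turn out to need the movies routinely, a small NAS with redundant drives would be worth buying.

At publication, I'll convert with NeuroConv to NWB and deposit in DANDI, which is free and gives a DOI. I should ask the funder now whether that must include raw movies.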